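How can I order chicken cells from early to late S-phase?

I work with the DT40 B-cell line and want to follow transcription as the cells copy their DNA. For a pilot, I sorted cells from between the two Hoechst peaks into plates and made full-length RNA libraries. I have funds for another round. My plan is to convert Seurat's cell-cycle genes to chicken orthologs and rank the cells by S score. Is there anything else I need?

You need an independent measure of progress through S, so spend the next round on DNA and RNA from the same cells.

Seurat's markers come from human tumors, and converting their symbols does not make them informative in DT40. Any cell with two negative scores is called G1. Since the control genes are only coarsely matched for expression, that can happen to most of a pure S-phase sample, as it can in mouse embryonic stem cells. Don't reject pilot cells on that label.

Here is the procedure:

1. Sort single cells across S, along with G1 controls. Lyse each with carboxylic acid magnetic beads, which hold the chromatin, and take the supernatant for full-length RNA-seq.
2. Amplify the DNA and sequence about four million reads per cell. Count reads in 40–80 kb bins, going wider if coverage is sparse.
3. Correct the counts against the G1 controls and call replicated bins with a two-state hidden Markov model.
4. Exclude sex chromosomes, abnormal chromosomes and blacklisted regions. Calculate replication score = 100 × replicated bins / analyzed bins. Keep cells at 10–90%, since very early and very late S are hard to distinguish.
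5. Fit each gene's log expression against the score with a generalized additive model. Keep genes passing a false discovery rate of 0.01–0.05 with TPM of at least 1 in at least 20% of cells.
6. Build a diffusion map from those genes and check that it follows the replication score. Confirm the trajectory in your independent pilot, where PLK1 should rise along it.

Avoid borrowing a mouse panel, because progression markers transfer poorly between systems. The evidence is limited to a little mouse and human work, so check the default labels against your DNA scores to learn how they behave in chicken. Your new markers will order cells within S, but they won't be validated for assigning every phase.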